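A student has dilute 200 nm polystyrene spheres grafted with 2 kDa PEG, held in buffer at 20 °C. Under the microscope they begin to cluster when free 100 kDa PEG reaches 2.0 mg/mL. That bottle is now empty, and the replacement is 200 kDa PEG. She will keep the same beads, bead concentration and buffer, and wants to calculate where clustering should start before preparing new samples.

Both free polymers are far longer than the grafted chains. Doses jump by roughly 40–50 times when long PEG is replaced with 2–8 kDa chains, possibly because small coils penetrate the graft. Here both coils are large and excluded, so ordinary scaling is appropriate.

Each sphere is surrounded by a shell of thickness δ, about one coil radius, that is depleted of polymer. When spheres of radius R touch, their shells overlap by about 2πRδ². Multiplying by the osmotic pressure, nkT, where n is the chain number density, gives an attraction of 2πRnδ² in units of kT.

At mass concentration c and molar mass M, n is proportional to c/M. In water, δ grows roughly as M^0.58. The attraction therefore scales as cM^0.16, and onset at a fixed attraction scales as M^−0.16.

The new estimate is 2.0 × 2^−0.16, or about 1.8 mg/mL, which is below overlap. She should test 0, 1, 1.5, 2, 2.5 and 3 mg/mL, follow clustering by microscopy for up to two weeks, and confirm redispersion on dilution.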